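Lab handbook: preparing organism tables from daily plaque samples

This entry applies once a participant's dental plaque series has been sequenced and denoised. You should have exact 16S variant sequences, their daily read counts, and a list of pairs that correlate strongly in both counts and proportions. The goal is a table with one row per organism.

1. Treat listed pairs as candidates only. Separate species can hold flat ratios, and strain turnover can make shared copies drift.
2. Classify both sequences and BLAST them against whole genomes of their taxa and relatives, because genomes reveal which copies coexist.
3. Merge tight pairs matching separate loci of one genome exactly, even with autocorrelated residuals.
4. Separate pairs matching different taxa and each other's genomes poorly, since copies usually agree within about 1%.
5. Tabulate remaining close pairs both ways, because references are incomplete.
6. Confirm critical calls with isolates, as error rates are unknown.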